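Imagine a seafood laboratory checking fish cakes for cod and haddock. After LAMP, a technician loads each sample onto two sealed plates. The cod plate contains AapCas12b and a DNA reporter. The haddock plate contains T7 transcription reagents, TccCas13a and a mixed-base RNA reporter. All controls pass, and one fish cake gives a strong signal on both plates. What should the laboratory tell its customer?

It should report both species, after the usual comparison of each well with its plate's blank and cutoff. You may remember that activated AapCas12b can also cleave mixed-base RNA, creating a false second positive. That requires the enzyme and the RNA reporter to occupy the same liquid. Even then, findings vary, and you would check by adding only the Cas12b target and watching the RNA channel. Here they sit on different plates, so the cod enzyme cannot generate the haddock signal. Keep the reagents and read each plate as usual.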